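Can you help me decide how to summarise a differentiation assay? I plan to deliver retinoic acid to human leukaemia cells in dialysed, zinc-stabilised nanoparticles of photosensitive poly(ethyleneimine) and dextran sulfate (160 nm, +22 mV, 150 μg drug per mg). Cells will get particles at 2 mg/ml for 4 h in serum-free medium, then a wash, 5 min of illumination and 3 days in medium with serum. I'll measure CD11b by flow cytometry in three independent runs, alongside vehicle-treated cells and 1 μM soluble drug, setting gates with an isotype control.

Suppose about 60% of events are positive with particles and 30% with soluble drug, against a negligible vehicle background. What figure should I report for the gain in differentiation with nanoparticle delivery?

I wouldn't report a gain from these data, because the apparent twofold increase, or 30 percentage points, can't be attributed to better delivery.

My first concern is toxicity. Free poly(ethyleneimine) commonly damages cells at tens of μg/ml, and you would be applying 2 mg/ml of cationic particles for 4 h without serum. Dextran sulfate masks some charge, but at +22 mV substantial injury is likely. Dying cells bind antibody nonspecifically and autofluoresce, and stress can itself raise CD11b. An isotype gate won't separate all of that from differentiation, so your 60% could include many damaged cells.

The doses are also unmatched. Your particles carry 300 μg/ml retinoic acid, or about 1 mM, a thousand times the soluble dose. Even 1% carried through the wash would exceed your comparator tenfold.

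Titrate down to a dose that preserves viable cell counts, starting around 1–10 μg/ml. Add a viability dye and illuminated empty particles, then compare CD11b in live single cells at matched drug doses and exposure times. That difference is the one to report.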